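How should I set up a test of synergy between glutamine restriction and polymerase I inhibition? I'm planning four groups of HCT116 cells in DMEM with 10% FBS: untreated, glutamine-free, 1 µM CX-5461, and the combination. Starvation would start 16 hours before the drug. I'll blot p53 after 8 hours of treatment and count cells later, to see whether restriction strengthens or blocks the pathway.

Add 10 µM CX-5461 in both media, and measure pre-rRNA alongside p53. In HCT116 without glutamine, 1 µM doesn't even lower pre-rRNA, and p53 stays flat although uL5 and uL18 are still being made. Your combination would look like a blocked pathway, yet 10 µM restores both responses.

At 8 hours, run RT-qPCR for the 5′ external transcribed spacer and compare each sample with its own medium's vehicle. Where neither readout moves at 1 µM, use the 10 µM group to judge whether the pathway works, and report the interaction separately for each dose.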